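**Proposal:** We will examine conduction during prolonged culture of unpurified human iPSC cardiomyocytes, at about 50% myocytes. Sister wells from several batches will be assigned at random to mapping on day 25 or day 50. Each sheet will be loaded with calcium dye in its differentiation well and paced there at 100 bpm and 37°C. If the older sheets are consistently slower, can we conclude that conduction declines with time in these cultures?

**Review:** One group waits much longer before a common test, so I considered whether that history might alter its response to handling and masquerade as your result. Unpurified cardiomyocytes dissociated after about day 20 often rebuild poorly connected sheets, for unknown reasons. That can imitate deterioration with age, and is why replating belongs on days 12-18, at least 10 days before mapping.

However, that failure requires a sheet to be taken apart and rebuilt. Yours are recorded where they formed, so there is no age at dissociation to confuse with age at measurement. Slower waves on day 50 would support a decline with time under your culture conditions. Proceed as written.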